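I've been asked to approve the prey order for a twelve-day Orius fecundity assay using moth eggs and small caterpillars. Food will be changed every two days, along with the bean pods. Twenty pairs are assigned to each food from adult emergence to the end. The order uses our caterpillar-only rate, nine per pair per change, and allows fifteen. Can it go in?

Two foods and two-day changes make me ask whether a rate is being transferred between animals with different pasts. Nourishment lasts beyond the meal. Orius coming off two days of eggs eats only about a third as many caterpillars, probably subsisting on reserves, so a caterpillar-only rate would overstate its needs.

That requires the same individuals to receive both foods, however. Here each pair keeps one food throughout, and the caterpillar group lives under just the regime that our rate describes. No discount applies. Fifteen per change leaves a surplus, so I'll order for twenty pairs and six feedings, or 1,800 caterpillars, as written.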